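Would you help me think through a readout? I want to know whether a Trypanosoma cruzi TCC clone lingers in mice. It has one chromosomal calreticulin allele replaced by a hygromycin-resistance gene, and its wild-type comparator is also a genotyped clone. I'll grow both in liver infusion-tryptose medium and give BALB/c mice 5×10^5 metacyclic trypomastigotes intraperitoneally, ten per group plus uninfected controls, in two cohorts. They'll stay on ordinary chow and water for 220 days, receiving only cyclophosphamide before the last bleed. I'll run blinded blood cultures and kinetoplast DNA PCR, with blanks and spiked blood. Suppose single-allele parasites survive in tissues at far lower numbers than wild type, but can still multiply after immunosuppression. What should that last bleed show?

The last bleed should reveal parasites in at least some mice given the single-allele clone, as well as in the wild-type group. Expect the mutant group to have fewer positives, weaker PCR signals or cultures that turn positive later. Uninfected mice and blanks should be negative, and spiked blood positive.

Cyclophosphamide weakens the immune control that keeps tissue parasites scarce, so survivors that can still multiply get a chance to reach the blood. Kinetoplast minicircle targets occur in many thousands of copies per parasite, making PCR sensitive to very few organisms, while a positive culture establishes that they are alive. TCC is already attenuated, however, and a small blood sample can miss a sparse infection, so an individual negative mouse need not have cleared it.

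Could 220 days without hygromycin leave you detecting revertants? The replacement is chromosomal, so it cannot be diluted out like a plasmid. Restoring the allele would take a rare event such as gene conversion from the intact copy, and that would have to recur across mice and cohorts to explain a consistent result. Even then, the inoculated lineage would have persisted, which is your question. A wild-type contaminant is also unlikely when you start from genotyped clones.

You can therefore read positive cultures, supported by PCR and clean controls, as evidence that the clone lingered, even if it appears well below wild-type levels.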